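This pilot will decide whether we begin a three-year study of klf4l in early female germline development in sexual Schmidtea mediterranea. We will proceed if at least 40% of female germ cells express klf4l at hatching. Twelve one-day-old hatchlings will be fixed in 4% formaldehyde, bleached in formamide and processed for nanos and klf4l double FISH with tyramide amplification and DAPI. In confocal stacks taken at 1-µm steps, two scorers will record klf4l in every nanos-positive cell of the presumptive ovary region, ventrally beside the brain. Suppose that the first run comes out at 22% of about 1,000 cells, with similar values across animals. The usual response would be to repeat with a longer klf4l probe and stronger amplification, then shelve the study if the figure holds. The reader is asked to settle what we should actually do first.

With about 1,000 cells and similar values across animals, sampling error won't bridge the gap from 22% to 40%. Weak klf4l detection could, but small, bleached hatchlings should be readily penetrated, and you already use tyramide. Nothing you describe suggests marginal signal. Peroxidase surviving between the two developments would tend to create double positives, so it wouldn't explain a low figure.

What bothers me is the count itself. You would have over 80 supposed female germ cells per animal, at an age when ovaries have yet to form and I'd expect few. The nanos probe binds its transcript in whichever cell contains it, and tyramide deposits wherever there is active peroxidase. Beside the brain, these reagents meet neurons, neoblasts and differentiating progenitors. Somatic expression or background there would be scored as germline, because your only criteria are nanos signal and position. Each cell also spans several 1-µm sections, so it could be counted twice.

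I can't tell that this has happened, but it could change your decision. If the roughly 220 double positives are real, they would meet your threshold in a true population of 550 or fewer. A systematic misassignment could be consistent across animals and scorers, and a stronger klf4l probe would leave it untouched. You might reproduce 22% and shelve the study for the wrong reason.

I'm confident that the denominator needs settling first, though unsure whether the true fraction reaches 40%. Hold off on the stronger probe and establish what the nanos-positive, klf4l-negative cells are. Go through the existing stacks nucleus by nucleus, comparing their position and morphology with those of the double positives. Then stain a few siblings for nanos and klf4l with pooled neural markers and piwi-1. Since piwi-1 also labels neoblasts, it cannot prove germline identity, but its absence or a neural signal would argue against counting those cells.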